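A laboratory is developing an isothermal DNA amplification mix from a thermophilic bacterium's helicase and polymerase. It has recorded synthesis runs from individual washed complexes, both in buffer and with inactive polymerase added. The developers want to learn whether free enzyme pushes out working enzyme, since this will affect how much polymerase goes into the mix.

A fork moving at speed v stops spontaneously at rate k₀, or through displacement at rate k_ex·c, where c is inactive enzyme concentration. Independent rates add, so runs last 1/(k₀ + k_ex·c). Replacement after dissociation adds nothing, because that run is already over. However, added polymerase may stabilize the helicase, making k₀ concentration-dependent:

L ≈ v/(k₀(c) + k_ex·c).

Length L can therefore rise, and the buffer comparison cannot separate the terms. Include active enzyme at the same c, which should stabilize similarly. Equal gains suggest stabilization, whereas shorter runs with inactive than active enzyme suggest exchange.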